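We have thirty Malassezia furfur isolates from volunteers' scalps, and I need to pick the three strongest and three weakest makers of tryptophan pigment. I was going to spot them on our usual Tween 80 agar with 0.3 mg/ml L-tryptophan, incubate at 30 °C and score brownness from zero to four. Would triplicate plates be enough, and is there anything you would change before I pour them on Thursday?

Pour peptone-free mDixon instead: per litre, use 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. Score against tryptophan-free controls before the colour saturates. Before naming your bottom three, give pale isolates ten days on a glucose, salts and lipid base containing sulfate.

At your dose, Tween 80 agar can make a good producer appear feeble. Strains respond differently, and browning reflects carbon and inorganic sulfur supply as well as nitrogen. Triplicates would simply repeat any such error three times.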